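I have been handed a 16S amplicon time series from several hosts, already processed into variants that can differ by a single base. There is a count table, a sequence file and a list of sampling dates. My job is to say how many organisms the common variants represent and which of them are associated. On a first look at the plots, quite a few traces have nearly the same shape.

Those matching traces could come from two organisms or from two rRNA operons in one. Each wrong merge would cost me an organism and an association, and each wrong split would invent both.

Could I just test the ratio for autocorrelation? No, because neighbors in one microhabitat may show none, and operons may show plenty if resident strains carry them in unequal proportions.

I will therefore let within-host correlation, in counts and proportions, choose the pairs, and let genomes decide. After classifying both members, I will search each against whole genomes of both taxa and their relatives. Exact hits at separate positions in one genome, plus tight covariation, justify a merge. Good hits to different taxa, with cross-matches far outside the roughly 1% spread among copies, mean two organisms. Similar sequences never found together get counted both ways, since the resident strain may be unsequenced.

I do not know how often this errs. I will check merged read ratios against copy numbers, watch for either variant thriving alone, and request isolate genomes for any crucial pair.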